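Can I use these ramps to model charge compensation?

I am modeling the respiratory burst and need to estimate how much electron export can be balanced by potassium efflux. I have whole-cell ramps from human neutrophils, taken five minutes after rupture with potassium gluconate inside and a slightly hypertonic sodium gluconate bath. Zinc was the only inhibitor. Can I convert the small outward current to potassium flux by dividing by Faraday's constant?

That could overestimate potassium's contribution. Dialysis activates neutrophils' volume-regulated anion channels even in hypertonic saline, and gluconate flowing inward through them also registers as outward current. Zinc leaves them working.

Before fitting the model, repeat the measurement with 100 µM NPPB continuously in the bath, having checked that it spares the cation current. Alternatively, use amphotericin perforated patch, which keeps those anion channels essentially closed. The error's size in your solutions is uncertain, so test by exchanging bath gluconate for chloride, controlling free divalents and junction potentials. More outward current reveals remaining anion conductance.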